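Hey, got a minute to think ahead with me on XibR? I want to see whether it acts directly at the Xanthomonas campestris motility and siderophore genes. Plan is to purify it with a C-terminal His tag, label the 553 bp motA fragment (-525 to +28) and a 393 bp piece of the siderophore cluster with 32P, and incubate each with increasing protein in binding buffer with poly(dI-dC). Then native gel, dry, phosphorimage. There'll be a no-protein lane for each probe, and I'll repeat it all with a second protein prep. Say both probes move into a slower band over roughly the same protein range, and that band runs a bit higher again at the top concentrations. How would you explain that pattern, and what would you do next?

The simplest gel shift interpretation assumes a short probe with one site and a protein with one binding state. These probes are long enough to hold several proteins, and XibR is an NtrC-family regulator, a group that tends to oligomerise. A second, slower position at high concentration is therefore unsurprising.

Sequence-independent aggregation could also retard both probes. However, it usually gives smears or label trapped in the wells, so discrete bands in poly(dI-dC) make it less likely. Ordinary nonspecific loading is harder to exclude, especially at the top concentrations, because long probes offer many weak sites. Similar titration ranges fit either that or two comparable specific sites, and a second protein preparation would not distinguish them.

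The likeliest explanation is that XibR binds both fragments directly with similar apparent affinity, then adds further molecules through extra sites or oligomerisation. Next, at a concentration giving a partial first shift, compete with a 10- to 100-fold excess of unlabelled probe versus an unrelated Xanthomonas fragment matched for length and GC content. Preferential competition by the probe would establish specificity. Then map the sites by footprinting or shorter fragments, mutate them, and test the effect on promoter activity in cells.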